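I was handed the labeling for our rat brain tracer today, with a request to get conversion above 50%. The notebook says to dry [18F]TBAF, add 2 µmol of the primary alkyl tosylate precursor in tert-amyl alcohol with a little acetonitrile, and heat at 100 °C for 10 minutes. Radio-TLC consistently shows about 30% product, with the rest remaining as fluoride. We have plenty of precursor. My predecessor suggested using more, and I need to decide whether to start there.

Low conversion from a small charge, with TBAF in an alcohol, makes me think about addition order. In copper-mediated labeling of aryl boronates, combining everything at once can lose about half the conversion. There I would stir the copper complex with fluoride for 5 minutes at room temperature before adding boronate, and only afterward judge the loading.

But my precursor is an alkyl tosylate, and this recipe contains no copper. Fluoride displaces the leaving group directly. There is no copper–fluoride complex to form and no transmetalation to help, so a preliminary stir would only cost me activity through decay.

Using more precursor is therefore a sensible start. The radioactive fluoride is present in trace amounts, and its rate of incorporation should rise with tosylate concentration. I will run 2, 4, 8 and 12 µmol in replicate, holding base, volume, temperature and time constant. Then I will take the lowest amount that reliably clears 50%, confirm identity by HPLC co-injection, and check that purification still removes the extra precursor.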